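A detector proven on one form of its target may respond quite differently to another. I've been reading about sandwich immunoassays, which catch a protein with one antibody and report it with a second. Calibrated on one variant, they can badly misread a close relative, possibly because capture reshapes the second binding site. Tight replicates conceal this, since every replicate shares the bias.

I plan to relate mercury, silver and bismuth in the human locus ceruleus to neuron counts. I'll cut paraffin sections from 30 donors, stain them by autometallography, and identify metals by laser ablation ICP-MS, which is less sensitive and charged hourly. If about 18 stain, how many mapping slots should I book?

Booking 18 would let a selective detector speak for a total, and whatever it ignores would count as zero. My well-recognised variant is reactive inorganic metal, which the stain develops, whereas ablation measures any form. Metal-bearing donors would enter my metal-free group. Unlike the immunoassay's constant bias, this can't be fixed with a response factor, because I can't rescale a zero.

Though evidence is limited, I should expect half or more of unstained cases to map positive, most often for silver, probably because of chemical form. Ablation in turn misses sparse deposits, so neither can screen for the other. I'll book 30 slots plus blanks and score adjacent sections independently. Where both are positive, I'll restain another section after removing silver with potassium cyanide, under our safety procedures, and attribute only grains that disappear to silver.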